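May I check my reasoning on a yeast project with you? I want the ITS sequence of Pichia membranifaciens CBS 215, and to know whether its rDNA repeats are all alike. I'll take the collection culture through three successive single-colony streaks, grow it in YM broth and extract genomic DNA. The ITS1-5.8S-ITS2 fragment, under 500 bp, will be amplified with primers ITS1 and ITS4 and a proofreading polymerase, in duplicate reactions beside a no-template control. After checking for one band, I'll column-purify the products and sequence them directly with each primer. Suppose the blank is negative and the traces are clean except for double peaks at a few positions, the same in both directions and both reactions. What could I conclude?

Let's imagine that we report differing repeats and turn out to be wrong. What could have put two bases at one position while leaving the blank clean? A mixed culture could, since two related yeasts would give one band and reproducible double peaks. But a second strain would have to survive three successive single-colony isolations and remain abundant enough to show in a trace, roughly 15 to 20% of the template. That is very unlikely. Stray DNA in the shared extract would also escape the PCR blank, but it would have to be nearly identical in sequence and rival the multicopy rDNA from a whole culture.

Could we have created the variants ourselves? A polymerase error would have to arise very early, from very few templates, and recur at the same sites in separate reactions. With plentiful genomic DNA and a proofreading enzyme, we can dismiss that. Sequencing artefacts usually depend on the strand being read, so agreement in both directions against an otherwise clean baseline argues strongly against them too.

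Then we should consider what direct sequencing averages away. Rare variants are invisible, and peak heights give only rough proportions. A common length variant would throw the trace out of register downstream, so our isolated double peaks point to substitutions. These limits could make us underestimate the diversity, but they wouldn't invent it.

We can conclude that the rDNA repeats of CBS 215 are not all alike: its genome carries at least two reasonably abundant ITS variants, differing at those positions. We'd report the sequence with IUPAC ambiguity codes at the mixed sites. The traces don't tell us which bases belong together, or whether the variants share one array or lie on homologous chromosomes. If we want the individual sequences, we can clone the product or sequence single molecules across its full length.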